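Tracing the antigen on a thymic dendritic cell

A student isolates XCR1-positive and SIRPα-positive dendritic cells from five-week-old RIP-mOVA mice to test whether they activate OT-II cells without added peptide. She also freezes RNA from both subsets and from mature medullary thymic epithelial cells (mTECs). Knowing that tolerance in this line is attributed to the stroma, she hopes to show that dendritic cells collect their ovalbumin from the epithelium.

The usual first move is to run Ova qPCR on ordinary cDNA, expecting blank dendritic cell wells. In RIP-mOVA, expect instead to find signal in several antigen-presenting subsets, dendritic cells included. RIP-OVAhi uses the same promoter yet gives signal only in mature mTECs. Neither promoter choice nor stromal tolerance predicts where RNA will appear.

The extra signal may be antisense RNA, which standard cDNA synthesis also copies, although real expression remains possible. Cleaner sorting and DNase cannot distinguish these explanations.

Survey each subset against nontransgenic cells, using an epithelial marker to assess carryover. Then reverse transcribe separate aliquots with the reverse primer for sense RNA, the forward primer for antisense RNA, and no primer for self-priming. Use tagged primers if self-priming is substantial. From standard curves, calculate sense (S) and antisense (A) copies above background, and report S and S/(S+A). This assay needs local validation, including in situ hybridization for sense RNA with cell markers.

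Infer transfer only where presenting cells lack sense transcript. RIP-OVAhi offers a cleaner test, though of a secreted antigen.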